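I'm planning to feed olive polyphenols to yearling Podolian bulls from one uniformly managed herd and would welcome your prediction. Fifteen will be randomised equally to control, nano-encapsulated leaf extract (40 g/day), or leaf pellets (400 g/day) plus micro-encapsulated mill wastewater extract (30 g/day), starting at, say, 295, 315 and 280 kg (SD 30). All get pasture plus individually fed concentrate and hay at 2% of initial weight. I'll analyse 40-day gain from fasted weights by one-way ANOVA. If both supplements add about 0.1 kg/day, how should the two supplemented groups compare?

Let's start with the 35 kg gap between the supplemented groups. Could the lighter bulls show compensatory growth? That requires earlier feed restriction, which we have no reason to suspect in one uniformly managed herd. The gap is plausible by chance with five per group, and feeding by weight roughly evens out nutrition, so we expect little effect.

Next we ask what else the supplements deliver. The capsule materials amount to tens of grams against about 6 kg of concentrate and hay, so their feed value is negligible. The pellets add roughly 7% to that ration, but they are modestly digestible, may displace some grazing, and any growth they support is already within your assumed 0.1 kg/day. We just couldn't credit it all to polyphenols. Their fibre could also add gut fill, but fasting reduces that, and even a residual kilogram would add only 0.025 kg/day.

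So we expect similar gains in the two supplemented groups, each about 4 kg above control over 40 days, and most likely no significant difference between them. With a rough SD for gain of 0.15 kg/day, their observed means could easily differ by 0.1 kg/day either way, and the ANOVA may well miss their advantage over control too.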